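A student of eyeblink conditioning might assume that mice with scattered blink times have a poor sense of timing. Yet a permissive detector also collects small, random lid movements. Animals that seldom make learned blinks have proportionally more of these, and look imprecise even if their true blinks are punctual.

More generally, groups with unequal shares of faulty observations can differ on paper while behaving alike.

Worked case

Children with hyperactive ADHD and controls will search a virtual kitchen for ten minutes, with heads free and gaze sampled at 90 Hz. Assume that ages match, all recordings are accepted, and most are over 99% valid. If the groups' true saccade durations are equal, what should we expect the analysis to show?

The faulty observations here would be saccades interrupted by tracking gaps, and hyperactive children, like the poor learners, may contribute more of them. Since a saccade covers about five samples, interruption probably shortens it. The ADHD mean may therefore come out lower, by an amount that cannot be predicted.

With blinks one adjusts for response size, but here the quantity to adjust for is missing data, which can matter even in accepted recordings. Compute percent invalid samples per child, verify that the groups overlap, and enter it as a continuous covariate beside group, age and sex. Include it even when hyperactivity causes the gaps, as their effect can be purely instrumental. Report the group estimate before and after, with confidence intervals.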